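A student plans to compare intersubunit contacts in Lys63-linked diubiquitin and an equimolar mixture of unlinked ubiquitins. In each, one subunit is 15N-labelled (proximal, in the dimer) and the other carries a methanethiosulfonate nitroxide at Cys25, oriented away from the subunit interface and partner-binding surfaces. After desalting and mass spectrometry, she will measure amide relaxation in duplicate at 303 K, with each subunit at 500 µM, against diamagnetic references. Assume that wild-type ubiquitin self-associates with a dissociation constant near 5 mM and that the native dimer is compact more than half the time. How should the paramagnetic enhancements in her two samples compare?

Paramagnetic enhancement depends on the population of each arrangement and the inverse sixth power of the distance between nitroxide and amide. With rapid exchange and similar contact geometries, the comparison mainly reflects how often the labelled subunits meet.

The mixture contains 1 mM ubiquitin in total. A dimer dissociation constant of 5 mM places roughly 23% of subunits in dimers. Half of the associated 15N subunits have a spin-labelled partner, so about 12% experience a paramagnetic contact, compared with more than 50% in the linked protein.

The label could alter these populations, but it would have to reduce the compact fraction severalfold to erase the difference. That is unlikely for a small surface modification facing away from the interface, and it is present in both samples.

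Separate diubiquitin molecules can also associate at 500 µM. Their contribution should be of roughly the same order as the mixture's signal, since the nitroxide concentration is the same. It adds background without plausibly replacing the larger intramolecular contribution, although dilution or a mixture of separately labelled dimers would be needed to subtract it accurately.

The linked dimer should therefore show clearly larger enhancements, roughly four or more times those of the mixture where contact geometries are similar. The mixture should show weak but measurable enhancements, probably on overlapping surfaces. Individual residue ratios will vary because the linkage restricts orientation, and the most affected dimer peaks may broaden beyond detection.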